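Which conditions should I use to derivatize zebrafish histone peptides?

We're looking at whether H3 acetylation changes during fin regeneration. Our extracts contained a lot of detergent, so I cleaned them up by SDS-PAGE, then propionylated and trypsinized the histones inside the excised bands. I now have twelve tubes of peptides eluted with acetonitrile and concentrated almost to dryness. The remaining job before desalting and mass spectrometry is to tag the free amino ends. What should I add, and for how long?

Best answer: Most people would borrow the in-solution recipe of 1% phenyl isocyanate (PIC) for an hour. With gel extracts, that leaves some peptide untagged and weakens the peaks you need. Waiting longer isn't an established fix by itself, so raise the concentration too.

Bring each sample to 10 µl, buffered at pH 8.5. In a fume hood, add 3 µl of freshly made 5% (v/v) PIC in acetonitrile, then incubate at 37 °C for 90 minutes. Supporting evidence is limited, so check a spare gel digest, searching with PIC as a variable modification.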